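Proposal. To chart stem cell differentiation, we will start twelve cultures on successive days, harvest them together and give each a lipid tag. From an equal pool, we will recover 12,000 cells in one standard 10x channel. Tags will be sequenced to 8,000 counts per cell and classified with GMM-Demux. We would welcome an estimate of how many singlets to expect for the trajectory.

Review. Capture batch is the standard objection to a time course, but all twelve stages share one channel. My concern is that any observation failing to match a single identity is declared a mixture. Where mismatches are automatically believed, routine imperfections accumulate as events that never happened. Daily imaging of young mouse brains has this weakness: a nerve terminal's marker that merely drifts is logged as one connection lost and another formed.

Here each cell has eleven opportunities to be wrongly given a second time point. Generous sequencing is no protection, because GMM-Demux, like HTODemux, can turn more singlets into doublets once depth exceeds an optimum, probably by detecting minor contamination. I expect a lower yield than loading would predict, though the evidence is too slight to say how much lower.

Please state that prediction as a benchmark: 9.6% total doublets, 8.8% between stages, and so about 10,900 called singlets before other losses. Begin with a few hundred tag counts per cell, since about 100 usually suffice, and use deMULTIplex2 or CellBouncer's demux_tags. Compare the doublet fraction with 8.8% before buying more reads, which may help if the tags are noisy. Treat a much lower fraction, or many unassigned cells, as a warning about the new caller too.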